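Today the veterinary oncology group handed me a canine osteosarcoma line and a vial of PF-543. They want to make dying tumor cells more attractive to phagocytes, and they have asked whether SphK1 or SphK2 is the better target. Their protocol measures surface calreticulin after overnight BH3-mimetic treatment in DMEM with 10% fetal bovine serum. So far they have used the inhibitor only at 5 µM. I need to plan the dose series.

My first purchase should be delipidated serum. Ordinary serum supplies sphingosine-1-phosphate (S1P), which could conceal SphK1 inhibition, so needing micromolar drug there would not establish a role for SphK2.

I will rinse the cells and titrate PF-543 in 5% delipidated serum, running ordinary serum in parallel and keeping the mimetics submaximal. If 100 nM lifts calreticulin above mimetics alone in the delipidated wells, SphK1 inhibition is probably sufficient there, provided I confirm inhibition in dog cells. Masking is still a hypothesis, so I will see whether albumin-bound S1P reverses that gain.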